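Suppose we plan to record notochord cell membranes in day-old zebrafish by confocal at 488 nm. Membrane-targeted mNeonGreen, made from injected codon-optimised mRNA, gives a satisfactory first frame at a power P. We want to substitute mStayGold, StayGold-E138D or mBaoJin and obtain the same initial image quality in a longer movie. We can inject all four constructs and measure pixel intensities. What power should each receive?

Below saturation, and at fixed detector settings, green intensity is approximately G = G₀ + PVb. Here G₀ is the laser-off background, V is injected volume, and b is the signal a construct delivers per unit volume and power. Photostability describes how G decays later, so it cannot justify lowering P.

Because V varies between embryos, co-inject membrane mScarlet3, using 40 pg of each mRNA. At fixed red settings, R = R₀ + cV, where c is a constant. Then (G − G₀)/(R − R₀) = Pb/c, and volume cancels.

Average this ratio within each embryo and divide by the mNeonGreen value at identical settings. The result is relative brightness, r, and equal signal requires a power of P/r. Since b combines protein amount with molecular performance, r does not explain why constructs differ.

For mStayGold, r is about 1, and P works. For E138D, r is about 0.5, and 2P works, though embryo health needs watching. For mBaoJin, r is below 1, and P/r is a first attempt to verify.

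All three bleach more slowly than mNeonGreen at equal power, but only mStayGold needs no extra light. Choose it and stay at P.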